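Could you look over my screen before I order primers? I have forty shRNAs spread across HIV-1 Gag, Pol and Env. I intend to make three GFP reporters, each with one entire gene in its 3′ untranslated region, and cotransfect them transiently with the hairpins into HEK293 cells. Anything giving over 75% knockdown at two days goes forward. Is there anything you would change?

Change the inserts. In these cells, most such hairpins read weaker on 1.5–3 kb inserts than on short ones, by roughly 15 percentage points on average, so your cutoff would discard good candidates. Normalising for transfection will not close that gap.

Cover your target sites with 425–650 bp fragments, each placed after the stop codon in its own GFP reporter. Pair every hairpin with the fragment containing its site, and apply the cutoff to those readings. Order primers for the fragments now, and reserve a native-transcript test for the finalists.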